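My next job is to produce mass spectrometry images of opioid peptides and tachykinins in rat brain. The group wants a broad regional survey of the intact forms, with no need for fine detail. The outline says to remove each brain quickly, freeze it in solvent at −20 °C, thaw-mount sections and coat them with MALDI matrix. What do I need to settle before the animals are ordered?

Freezing only puts enzymes on hold, while heating to 95 °C disables most of them for good. If I follow the outline, many of my intact targets will come out at something like a half to a sixth of the intensity that heated tissue gives, probably through postmortem peptidase cleavage. Their fragments will be several times brighter, and I won't see nociceptin. Practicing my dissection won't rescue this, since it happens even when freezing begins a minute after decapitation.

What I need, then, is a conductive heat stabilizer next to the bench. I can load the whole fresh brain, evacuate the holder and launch a minimal-compression run at the one-minute mark. Only afterward does the brain go to −80 °C to await sectioning.

The price can be some squashing, drying and little gaps in the tissue. Images at 150 µm can tolerate that, and a regional survey asks for nothing finer. I'll rewrite the outline so that every brain is heated to 95 °C first and frozen second.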